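Skimming a BioID blot, I would take a missing band to mean a distant protein. But the method uses an enzyme to mark its neighbours with biotin, and some proteins take the mark badly, possibly for lack of exposed lysines. They can sit beside the enzyme and barely show.

My other reading concerned an inactive relative of the protease cathepsin B. With its catalytic cysteine restored, it can cut substrates yet escape labelling by the standard activity probe, possibly because other substitutions alter binding. Both tests demand something beyond the property of interest, and real positives can fail that demand.

Now for next month's work.

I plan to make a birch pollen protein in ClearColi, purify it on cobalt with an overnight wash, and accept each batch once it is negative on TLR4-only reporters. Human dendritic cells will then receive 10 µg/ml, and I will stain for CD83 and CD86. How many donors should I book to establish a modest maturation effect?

My acceptance test also has an added demand: a stimulant counts only if it uses one receptor. TLR4 corresponds to the biotin mark or the probe, and a contaminant acting through another receptor is the overlooked positive. Dendritic cells could respond to it, and I would credit my protein. More donors would only make that error more convincing.

ClearColi protein can indeed pass on TLR4 and still activate monocytic cells, probably through lipoproteins acting on TLR2. Unlike the cases in my reading, this hidden activity needs removing as well as detecting.

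Before booking anyone, I will include polymyxin B cleanup, which on limited evidence strongly reduces it. I will start with 200 µl of washed resin per milligram for 8 hours at room temperature. Then I will titrate treated and untreated protein at matched concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, since ordinary ones can sense synthetic lipopeptide well and barely register these contaminants. Donors can wait until 10 µg/ml reads like buffer.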